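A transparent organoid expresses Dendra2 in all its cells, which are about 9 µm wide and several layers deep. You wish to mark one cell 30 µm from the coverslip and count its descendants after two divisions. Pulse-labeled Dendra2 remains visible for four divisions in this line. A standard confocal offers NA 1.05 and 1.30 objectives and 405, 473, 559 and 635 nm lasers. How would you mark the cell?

Dilution of the label is no obstacle, since it outlasts the two divisions required.

The difficulty is that the target has equally responsive material in front of it and behind it. Illumination that is sufficient by itself leaves its mark along the whole route through such a sample. A 405 nm spot would thus be likely to label founders in adjacent layers, inflating the apparent clone.

Primed conversion is the better candidate. It depends on blue and red light arriving together, which probably explains its tighter localization. At NA 1.30 it needs no beam-separating optics and gives an axial width of about 4–8 µm in gels, an advantage largely lost at NA 1.05.

Choose the NA 1.30 lens and deliver 2–4 µW at 473 nm together with 1–2 mW at 635 nm. Scan a central circle 4–5 µm across at about 2 µs per pixel for up to a minute. Performance in this organoid cannot be assumed, so first test spare specimens. Side views taken straight after conversion should show one red cell, and marked cells should go on dividing normally.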